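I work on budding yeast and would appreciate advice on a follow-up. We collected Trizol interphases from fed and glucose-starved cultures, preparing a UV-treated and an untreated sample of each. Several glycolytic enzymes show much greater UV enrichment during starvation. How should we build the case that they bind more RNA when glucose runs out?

Repeat each condition with isotope-labeled irradiated and unirradiated yeast mixed equally before lysis, and require an RNase-dependent gel shift before claiming binding. Crosslinked material draws additional free protein into the interphase, which your separate controls miss. If starvation changes the amount of that material, an enzyme's enrichment could change without its touching RNA.

Use a strain suited to SILAC, and precipitate the pooled complexes with lithium chloride in isopropanol. For each enzyme, subtract the unirradiated intensity from the irradiated intensity and divide by twice the unirradiated intensity. Compare fed and starved cells only for reasonably abundant proteins where this bound-to-free ratio exceeds 3.

Keep some material away from protease, and blot equal portions with and without RNase. Binding appears as a stronger band at the expected mass after digestion. Include unirradiated material, a known binder and a nonbinder. Abundant free enzyme can hide a shift, so a negative result needs a different in-cell test.

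Evidence for this approach comes mainly from human cells, so first check that your known yeast binder shifts.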